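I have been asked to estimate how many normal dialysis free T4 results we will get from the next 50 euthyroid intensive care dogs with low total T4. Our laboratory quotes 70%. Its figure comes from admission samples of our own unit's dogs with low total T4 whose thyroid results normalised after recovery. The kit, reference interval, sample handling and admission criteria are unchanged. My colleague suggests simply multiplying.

I first need to know which dogs that percentage describes. If it pooled all sick dogs, it would be too optimistic, because those with normal total T4 nearly always contribute a normal free T4. If it came from another laboratory, I could not rely on it either. Experience elsewhere is mixed, running from around two fifths normal to almost all.

Here, though, the figure already describes euthyroid dogs with low total T4, from our unit, measured just as ours will be. It answers the question I was given, and there is nothing to adjust.

So I will multiply, as my colleague suggests: 50 × 0.70 gives an expected 35 normal results. I will mention that ordinary sampling variation could move the count by half a dozen or so either way, and somewhat more if the laboratory's figure rests on few dogs.

I am entering 35 in the plan, labelled as an estimate for our unit, and will check it against the results as they arrive.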